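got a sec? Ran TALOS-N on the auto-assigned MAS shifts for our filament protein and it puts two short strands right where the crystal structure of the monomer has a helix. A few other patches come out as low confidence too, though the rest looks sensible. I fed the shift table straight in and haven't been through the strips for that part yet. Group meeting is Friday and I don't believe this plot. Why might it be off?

My bet is that the stretch is misassigned. Automated assignment can put a run of spin systems in the wrong place, and TALOS-N will happily turn those shifts into strands. The low confidence patches may be more of the same, or just missing shifts.

Go through the strips there, working inward from a secure Gly, Ala, Ser or Thr on each side. Check that CA and CB fit each residue type and that every link matches on at least two carbons. Delete anything without real peaks behind it and rerun. If you used FLYA, keep only the strong assignments, since it reports its guesses too.

Also plot the CA secondary shift minus the CB secondary shift, which is positive in helices and cancels referencing errors. If that says helix while TALOS-N says strand, check that carbon is referenced to DSS (TMS is about 2 ppm off). If the protein is deuterated, apply the isotope correction with -iso.

If the links hold and CA, CB and CO all say strand, it could be real, since proteins can refold on assembly. Test that with an hNhhNH, where a helix gives strong sequential amide contacts. For Friday, show the rerun with unverified residues greyed out.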